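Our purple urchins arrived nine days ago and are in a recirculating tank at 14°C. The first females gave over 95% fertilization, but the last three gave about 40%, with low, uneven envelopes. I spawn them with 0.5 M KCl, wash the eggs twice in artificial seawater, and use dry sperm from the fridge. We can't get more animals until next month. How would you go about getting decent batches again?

Low, uneven envelopes point first to the eggs or seawater, although aging sperm could contribute.

1. Make fresh seawater with about 10 mM calcium, at pH 8.0 to 8.2 and 33 to 35 ppt.
2. Collect eggs into plenty of it at 14°C, wash promptly three times to remove KCl, and reject batches with irregular eggs or many germinal vesicles.
3. Collect fresh sperm and dilute about 1:10,000 just before use.
4. Test one female's eggs in old and new seawater, each with old and new sperm, and keep whichever change works.

If all four fail, suspect the animals. Check tank ammonia and nitrite, which often climb after stocking, change a third of the water daily if elevated, and feed kelp. Meanwhile, screen females with 0.1 mL KCl injections to find the good ones.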